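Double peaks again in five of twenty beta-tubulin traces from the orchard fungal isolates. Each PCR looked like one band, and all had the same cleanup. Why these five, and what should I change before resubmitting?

My best bet is that those five cultures contain two fungi, which is common with orchard isolates. Similar-sized products run as one band, and the shared cleanup is an unlikely cause. If the same five failed last time, that points further towards the templates.

Look at where the doubling starts. Scattered double peaks, or a clean trace that turns mixed at an intron indel, suggest two strains, two alleles or a co-amplified paralogue. Doubling from the first base suggests leftover PCR primer or a second priming site, so repeat the cleanup or use an internal primer. Trouble just after a long single-base run is slippage, which you can cover by reading from the other end.

For mixed templates, make single-spore or hyphal-tip cultures, re-extract and sequence both directions. Meanwhile, sequence ITS from the existing DNA. Mixed ITS supports a mixed culture, although clean ITS doesn't exclude two close relatives.

If all five belong to one taxon, suspect a paralogue, such as tubC in black aspergilli, or heterozygosity in a diploid or dikaryon. For paralogues, raise the annealing temperature by 2 to 4 °C or use genus-specific primers. Should purified cultures still read double, clone the product and sequence about eight colonies, or switch to TEF1 or RPB2.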